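A hurried reader might decide that unconscious learning improves when people relearn to reach with a rotated cursor. It is measured, however, on trials where they are told to stop aiming. Some aiming probably lingers, and is mistaken for the improvement.

Likewise, speech corrections can seem independent of hearing when software supposedly removes vowel variation from the headphones. Much of it still arrives, probably through processing errors. In each case, a contribution declared absent remains in the measurement.

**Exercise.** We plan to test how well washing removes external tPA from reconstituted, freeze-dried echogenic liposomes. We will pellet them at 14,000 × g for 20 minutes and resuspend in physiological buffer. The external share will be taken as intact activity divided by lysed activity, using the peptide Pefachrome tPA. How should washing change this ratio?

**Solution.** The membrane corresponds to the instruction and the software, since it is trusted to cancel a signal. If it doesn't, the ratio may stay near one, and a useful wash will seem worthless.

Enclosed tPA can indeed cleave small substrates in these liposomes, although laboratories obtain differing results and you must test your preparation. Use PAI-1, a protein that inhibits only accessible enzyme. Before and after washing, add a threefold molar excess for five minutes, and divide the surviving rate by the uninhibited rate. Confirm that pretreatment with 0.5% Triton cuts survival to a few percent. The activity that escapes inhibition in intact liposomes is then the enclosed pool, so judge the wash by how much that share rises.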